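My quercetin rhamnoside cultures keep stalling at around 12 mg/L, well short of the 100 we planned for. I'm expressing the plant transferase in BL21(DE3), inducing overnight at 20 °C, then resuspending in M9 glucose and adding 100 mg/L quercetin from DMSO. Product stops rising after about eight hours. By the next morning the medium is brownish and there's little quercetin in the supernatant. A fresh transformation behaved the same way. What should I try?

The browning suggests your quercetin is oxidising before the cells can use it, probably because rhamnose donor supply makes conversion slow. At eight hours, split a culture and give portions fresh quercetin, glucose, both or neither. Run a cell-free quercetin flask too, and extract whole samples with methanol, since quercetin precipitates and sticks to cells.

1. If fresh quercetin restarts production, substrate loss is limiting. Feed 20 mg/L every two to three hours, hold the pH near 6.5 and try 1 mM ascorbate, keeping DMSO below 2%. Browning without cells supports chemical oxidation.

2. If quercetin remains in the extract and neither addition helps, suspect the donor. Plant transferases generally prefer UDP-rhamnose, whereas E. coli makes TDP-rhamnose. Coexpress Arabidopsis RHM2 (MUM4), a construct I'd start now anyway.

3. If glucose helps or the pH has fallen below 6, the cells are running out of fuel or acidifying the medium. Maintain 5 to 10 g/L glucose and readjust the pH.

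4. If none of these helps, check soluble transferase at zero and eight hours, and try an MBP fusion if it is scarce.

As a fallback, concentrate the cells to an OD600 of 10 to 20 so conversion outruns decay. Your target needs about 67 mg/L quercetin converted, so allow around 150 mg/L in total feeds.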